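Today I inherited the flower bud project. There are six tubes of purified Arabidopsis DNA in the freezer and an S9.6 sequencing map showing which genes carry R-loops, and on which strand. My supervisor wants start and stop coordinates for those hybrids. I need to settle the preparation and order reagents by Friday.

What should do the cutting? Restriction enzymes would mostly give me coordinates of their own sites. S1 tempts me because it cuts opposite nicks, but it misplaces borders and reproduces stranded maps poorly. I'll order TaKaRa mung bean nuclease, which digests the looped-out strand and cuts where hybrid meets duplex, yet mostly spares the hybrid. Each 100 µl reaction gets 5 U, overnight at 37 °C, ahead of cleanup, shearing and S9.6 capture. Stacked read starts will supply my coordinates. Their exactness has little independent support, so a synthetic substrate with a known border goes on the order too.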